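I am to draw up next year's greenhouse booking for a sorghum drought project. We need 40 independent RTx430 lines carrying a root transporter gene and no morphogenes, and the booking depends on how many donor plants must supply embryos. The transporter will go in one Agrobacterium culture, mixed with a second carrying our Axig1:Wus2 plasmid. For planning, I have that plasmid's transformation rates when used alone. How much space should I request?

I can't budget from those rates. A morphogene vector that transforms sorghum alone can fail to help a separately delivered trait, and limited evidence shows this for Axig1:Wus2 in RTx430. A helper with PLTP driving Wus2 and Bbm, pGL190, does work. I'll split one embryo batch between the two, each mixed with the transporter culture, and include each culture alone as a control. Independent, morphogene-free transporter events per embryo will give my planning rate. I'll keep our plasmid only if it matches pGL190, then book space for 40 divided by that rate in embryos.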